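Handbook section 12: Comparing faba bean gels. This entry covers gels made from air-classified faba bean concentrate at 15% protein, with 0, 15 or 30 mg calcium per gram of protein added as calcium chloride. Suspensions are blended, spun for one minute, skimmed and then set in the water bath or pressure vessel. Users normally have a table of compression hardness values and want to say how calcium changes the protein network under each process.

Never report network strength from hardness alone. Calcium can weakly gel the suspension, so that blended-in air survives the spin. The bath merges this air into cavities, while the pressure vessel shrinks the bubbles. Replication will not expose the bias, because it recurs in each batch. Steps 3 and 5 are your main protection.

1. Before setting, measure pH and tan δ, the loss modulus divided by the storage modulus G′. A tan δ below one indicates solid-like behavior that can hold bubbles. Calcium chloride also lowers pH, so prepare a calcium-free sample at matching pH if you need to isolate calcium's effect.
2. After setting, weigh any expelled liquid, because later water-holding tests miss it. Pressure-set gels with coagulant may shed around a tenth of their mass. A lost fraction s raises protein concentration c to at most c/(1 − s), which can add firmness.
3. Run a strain sweep on the set gels, then compare G′ at 1 rad/s within the linear range. Use the roughened plate to prevent slip. Cavities generally affect this reading less than they affect fracture.
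4. Compress matching cores twice. Record hardness and cohesiveness, the second force area over the first, since flawed cores tend to lose both.
5. Photograph a cut cross-section of every treatment. A whole face reveals cavities that a tiny electron micrograph field can miss.
6. Interpret the measurements together. When hardness and G′ both increase, report support for reinforcement, leaving calcium bridging as an inference. When hardness and cohesiveness decrease, G′ holds and cavities enlarge, report suspected defects. When hardness and G′ both decrease in cavity-free gels, report plausible weakening.
7. Where cavities differ, repeat with degassing ahead of gentle calcium addition, so air can leave while the suspension still flows. Remix gently after spinning, because solids settle. This remedy is unproven and coarse aggregation may also soften gels, so check both the cut faces and the hardness again.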